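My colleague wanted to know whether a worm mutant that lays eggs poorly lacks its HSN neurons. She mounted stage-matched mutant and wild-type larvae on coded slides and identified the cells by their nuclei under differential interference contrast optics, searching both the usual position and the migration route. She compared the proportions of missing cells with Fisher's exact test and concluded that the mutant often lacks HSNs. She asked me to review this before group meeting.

Her conclusion stands. Counts of missing HSNs become misleading when detection depends on GFP and the genotype dims the reporter, as APOE4 expression and ptl-1 deletion both do. A surviving cell can then be recorded as lost. She identified nuclei directly with transmitted light, so reporter brightness never entered the count. Her scoring was blind, and her search allowed for displaced cells. She should present the missing fraction for each strain, with confidence intervals and the test she has already run.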